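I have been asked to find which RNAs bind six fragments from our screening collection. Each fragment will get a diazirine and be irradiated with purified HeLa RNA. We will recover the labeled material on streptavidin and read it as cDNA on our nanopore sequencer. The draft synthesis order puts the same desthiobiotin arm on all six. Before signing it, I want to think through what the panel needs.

That shared arm worries me. Desthiobiotin or its linker seems to touch RNA weakly, and UV would make those contacts permanent. All six fragments could then return the same background, with their real targets buried. A different sequencer cannot undo that, and competition by free fragment would not rule it out.

I'll order terminal alkynes instead, plus a matched diazirine-alkyne with no fragment. After 15 minutes at 365 nm, I'll precipitate the RNA and only then click on 0.1 mM desthiobiotin azide, using 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for an hour at 37 °C. Another precipitation precedes denaturation and capture. I may lose half the material, but selectivity matters more here.

Each fragment gets sequenced in triplicate against the fragment-free probe, with hits confirmed by competition.

The evidence for this tag effect comes from just one bacterial ligand–riboswitch pair. I'll check our system by RT-qPCR, looking for almost no recovery with the control and for candidates that stand well above two unrelated transcripts.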